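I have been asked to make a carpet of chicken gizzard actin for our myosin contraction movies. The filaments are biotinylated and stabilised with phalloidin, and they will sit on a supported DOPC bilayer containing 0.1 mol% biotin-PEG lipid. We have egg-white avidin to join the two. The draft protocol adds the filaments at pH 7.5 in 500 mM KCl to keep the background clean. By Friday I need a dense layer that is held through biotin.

The 500 mM step needs to change, because it risks a sparse carpet. Biotin's affinity only counts once a filament reaches the pocket. Avidin is positive at this pH and draws negative actin down, so screening that attraction can suppress the capture I want along with the sticking I don't.

I will saturate the bilayer with avidin, rinse, and load at 50 mM KCl. Using a cut tip, I will add 10–100 nM actin, wait ten minutes, and repeat until coverage levels off. Then I will wash with five to ten chamber volumes of the same buffer.

Whether biotin is holding the carpet is a separate question, so a second chamber gets avidin blocked with free biotin. If that one also keeps many filaments, I will move to neutravidin, which loads at low or high salt. Native streptavidin is acidic and would need 0.5–1 M.

This guidance comes mostly from qualitative images at 50 mM and 1 M. If we ever need 500 mM, I will check it in a short salt series.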